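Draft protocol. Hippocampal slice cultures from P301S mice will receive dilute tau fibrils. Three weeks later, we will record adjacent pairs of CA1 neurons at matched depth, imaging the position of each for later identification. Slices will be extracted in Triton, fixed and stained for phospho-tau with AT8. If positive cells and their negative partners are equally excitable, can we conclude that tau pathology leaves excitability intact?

Comments. Uneven oxygenation is the familiar objection to slices, but adjacent cells at matched depth share their supply. More troubling is that the label must survive a wash-out before it is read. Weak associations fail during such steps while strong ones look reassuring. A small RNA, for instance, can detach from ribosomes in a sucrose gradient although the ribosome profile looks excellent.

Crisp inclusions could offer equally false comfort. In dissociated P301S neurons, extraction can conceal extensive seed-induced AT8 staining. If slices behave likewise, your pairs could match because both cells are impaired. This is only a suspicion: results differ among labs, and slices that overexpress tau virally can show diffuse phospho-tau even without seeding. Check as follows.

1. Fix seeded and unseeded P301S slices in 4% paraformaldehyde without detergent, then permeabilise, stain and image identically.
2. If AT8 separates them, classify recorded cells unextracted and blind as inclusion-bearing, early-pathology or apparently unaffected. Try the unseeded 95th to 99th percentiles as provisional thresholds.
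3. If AT8 is high regardless, as can also occur with viral overexpression, identify inclusions by MC1, pFTAA or extraction, with no early class.
4. Record from unseeded P301S slices too, and compare the negative partners with them before calling those partners unaffected.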